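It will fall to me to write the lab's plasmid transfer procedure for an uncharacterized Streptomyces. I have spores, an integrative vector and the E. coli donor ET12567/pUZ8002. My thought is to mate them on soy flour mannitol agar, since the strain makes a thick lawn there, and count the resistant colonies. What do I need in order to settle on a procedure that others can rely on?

A thick lawn tells me only that the strain grows. Streptomyces sp. MC1 also grows on soy flour mannitol, yet its matings with the plasmid pSC001 come up empty there and succeed on casein starch agar. If mine is like that, my plan would have me writing off a perfectly usable organism.

I should borrow E. coli S17-1 too. With MC1 on casein starch, it typically beats my donor by a factor of 10 to 30. I can't assume that gain here, because S17-1 methylates its DNA, and many Streptomyces destroy methylated DNA.

That makes four combinations of agar and donor. Each gets 10 mM MgCl₂, 10⁷ washed donor cells and 10⁷ spores from one heated, pregerminated batch, with plasmid-free donors as controls. I'll allow 14–20 hours at 30 °C, then overlay nalidixic acid and the vector's antibiotic at doses checked on my strain. On day ten I'll count everything, however strange, then restreak and confirm both integration junctions by PCR.

If my original combination gives enough confirmed clones, it goes into the procedure. If it doesn't, the top performer does.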